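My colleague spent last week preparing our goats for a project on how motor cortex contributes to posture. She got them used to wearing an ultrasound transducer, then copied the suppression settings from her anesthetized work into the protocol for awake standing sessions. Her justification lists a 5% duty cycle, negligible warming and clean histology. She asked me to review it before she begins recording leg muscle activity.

I would replace the fixed intensity with individual titration. Her checks concern tissue damage, yet harmless settings can make conscious animals toss their heads or move abruptly, contaminating muscle recordings. She should sonicate each goat for about ten seconds, turn the intensity down after any reaction, and retest until it stays calm. For sheep, a reasonable expectation is a third of the original intensity, around 5 W/cm² in the brain, where suppression can still be detected. Goats may differ, so she must verify both their tolerance and the remaining effect.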